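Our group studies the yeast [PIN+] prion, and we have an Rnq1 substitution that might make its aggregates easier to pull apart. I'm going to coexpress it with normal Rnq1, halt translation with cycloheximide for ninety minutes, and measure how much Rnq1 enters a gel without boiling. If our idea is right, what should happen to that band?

It could rise, stay level, or just fade less than the control's. Which of these counts as an effect depends on what wild-type Rnq1 does.

The precedent comes from Sup35. With Weak or Sc37 [PSI+], its soluble pool shrinks during a chase, and an equal dose of the G58D mutant prevents the shrinkage. Looking only for a gain can miss that. Rnq1 may behave differently, so check it first.

Chase a wild-type strain with your [PIN+] variant, taking unboiled and boiled aliquots at both ends. If soluble Rnq1 drops while the total holds, you have a falling baseline. If both drop, look into degradation or sample loss.

Next, chase the two strains side by side and compute R = soluble after / soluble before. Give another mutant culture guanidine hydrochloride along with the cycloheximide to inhibit Hsp104, beginning with 3 mM.

Write down your prediction as a mutant R above the wild-type R that comes down with guanidine. If you see both, treat them as indirect evidence of enhanced disassembly, whether or not the band gets stronger.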